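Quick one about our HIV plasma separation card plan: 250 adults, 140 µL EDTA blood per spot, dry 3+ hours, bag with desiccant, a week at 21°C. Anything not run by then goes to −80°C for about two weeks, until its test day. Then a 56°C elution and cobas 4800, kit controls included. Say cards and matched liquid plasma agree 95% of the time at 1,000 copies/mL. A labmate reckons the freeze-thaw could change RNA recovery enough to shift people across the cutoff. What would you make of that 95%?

Let's start with what the cobas responds to: short stretches of amplifiable HIV nucleic acid in the eluate. It needs neither infectious virus nor intact genomes, so freezing would have to destroy those short targets or keep them stuck in the card.

Freeze-thaw damage mostly needs water, which forms ice, concentrates solutes and lets nucleases work on thawing. We have dried, stabilised plasma bagged with desiccant, frozen once for two weeks. Condensation is the plausible way to rewet it, and we avoid that by warming the bags before opening them. How big a loss would matter? Even a 20% loss, about 0.1 log, would only move people between 1,000 and 1,250 copies/mL, and it sits within ordinary assay scatter. We'd need something like a twofold loss, plus a fair number of people near the cutoff, to dent agreement much. That is unlikely in dry cards.

What else could give the signal? Proviral DNA and cellular RNA can inflate results from whole blood spots, but our membrane holds back the cells, so we expect little carryover at this threshold. Kit controls don't go through card storage, but the matched liquid plasma does give us an independent check on the whole process.

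Now suppose the cards recovered nothing. Everyone would read below 1,000, and agreement would equal the proportion truly below it. If 90% of our adults were suppressed, blank cards would score 90%, so we need to see how the roughly dozen disagreements split.

I'd take the 95% as a credible result for this workflow, freezing included, and keep the plan. Any freezing effect is already counted in that figure, and the misses are more likely to reflect small plasma input and scatter near the cutoff. We should report sensitivity and specificity alongside it, confirming that the cards catch the people above 1,000.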